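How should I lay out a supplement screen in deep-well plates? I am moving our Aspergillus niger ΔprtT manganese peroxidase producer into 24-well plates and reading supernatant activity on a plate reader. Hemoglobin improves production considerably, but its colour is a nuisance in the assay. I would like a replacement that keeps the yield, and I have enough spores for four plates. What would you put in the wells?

Most people would run a hemin dilution series with serum albumin as the protein control. That layout can mislead you. Albumin recovers only a little of the hemoglobin effect, so heme looks responsible, and if hemin then fails you may spend weeks on its delivery. Yet soy protein or skim milk can equal hemoglobin without supplying heme, even in ΔprtT strains. Give those two most of your wells.

1. Make 50 g/L stocks of soy protein and skim milk and autoclave them for 15 minutes. Filtered soy tends to work less well. Hemoglobin, however, should be filtered, because heat weakens its effect.
2. Put 5 g/L casamino acids in every well to help distinguish protein effects from amino acid feeding.
3. Arrange replicated dose series around 5 g/L soy and 7.5 g/L milk, with hemoglobin at the same protein doses.
4. Add unsupplemented, hemin-only and protein-plus-hemin wells. Include uninoculated blanks for each medium, since colour and cloudiness affect readings.
5. Begin near 25 °C and an initial pH of 4.5. The flask starting speed of 200 rpm will not transfer directly, so tune shaking for your plates.
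6. Assay clarified supernatant on each of four days. Unsupplemented wells can peak early while supplemented ones keep climbing.
7. Compute F = (S − U)/(H − U), where S, U and H are blank-corrected activities with the test protein, no supplement and hemoglobin. Match the day and protein dose.

If F is around one or higher, you can drop added heme. Pursue heme supply only if the hemin wells outperform their counterparts without it.

This advice rests on flask cultures of one strain background, and some labs do find hemin useful. Check it in your plates with freshly dissolved hemin. Also, soy and milk complicate purification and are ruled out if you need a chemically defined medium.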